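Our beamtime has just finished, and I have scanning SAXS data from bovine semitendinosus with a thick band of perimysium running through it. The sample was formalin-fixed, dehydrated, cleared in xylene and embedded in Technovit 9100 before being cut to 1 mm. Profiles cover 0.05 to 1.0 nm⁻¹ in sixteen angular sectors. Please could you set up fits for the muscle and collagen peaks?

A quick fit at native positions could report collagen periods from noise and overlook surviving muscle. Despite its toughness and its persistent peaks in ethanol, collagen can lose every meridional order in this resin. Sum the perimysium's meridional profiles and fit only if peaks appear at 2πn/D, with D near 64–67 nm. Missing peaks do not mean missing collagen. For muscle, expect q about 1.4 times higher, and start two broad Gaussians plus background at 0.25 and 0.43 nm⁻¹. These estimates have little replication, so refine them on your summed equatorial sectors first.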